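Seeing three dye-filled neurons in the worm Pristionchus, one might borrow the names of the matching trio in Caenorhabditis. All three names would probably be wrong, since dye uptake appears to have been gained by one cell and lost by another.

Likewise, the protein MPP8 is taken to show where the silencing complex HUSH binds the genome. It also binds without HUSH, so only a defining subunit reveals where the complex really is. In each case, a convenient label has more owners than expected.

**Worked case**

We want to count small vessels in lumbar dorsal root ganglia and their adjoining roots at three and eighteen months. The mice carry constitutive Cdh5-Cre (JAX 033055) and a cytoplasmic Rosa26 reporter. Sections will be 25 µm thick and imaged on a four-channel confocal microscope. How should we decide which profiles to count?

Counting whatever fluoresces would make one label the sole proof of identity, sweeping in its other owners. Like the dye or MPP8, the reporter can be detected perfectly and still be misnamed. Here, neuronal profiles would raise the count, and axon loss with age could resemble capillary loss.

In this strain, nearly all dorsal root and nodose neurons are recombined, probably by transient embryonic Cdh5 activity, whereas sympathetic stellate neurons are negative. Expect bright, round cell bodies and probably fluorescent axons. Stain for CD31 and NeuN, and count only CD31-positive tubes. For a genetic comparison, cross the same reporter to Tie2-Cre (JAX 008863), which labels endothelium and blood lineages but spares dorsal root ganglion neurons.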